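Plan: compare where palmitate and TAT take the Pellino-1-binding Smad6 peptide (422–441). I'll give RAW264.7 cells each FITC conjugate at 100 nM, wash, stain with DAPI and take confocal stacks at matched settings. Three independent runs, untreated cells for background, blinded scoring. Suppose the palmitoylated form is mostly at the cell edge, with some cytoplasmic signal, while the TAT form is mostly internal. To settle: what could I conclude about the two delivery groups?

My first thought is that fluorescein is a sizeable addition to a 20-residue peptide and might hinder entry or binding. To explain this contrast, though, it would have to affect the two conjugates very differently. Both carry it, both show some internal signal, and the patterns fit their chemistry: palmitate partitions into membranes, while cationic TAT promotes uptake. Impaired Pellino-1 binding remains possible, but I am comparing delivery, which doesn't require that binding.

I also wonder whether acidic endosomes could dim FITC and hide internal palmitoylated peptide. That could shift the proportions in live cells, but the TAT form remains visible inside, and quenching would not create a bright rim. If I fix the cells, TAT can redistribute, so I would confirm any nuclear or diffuse signal live before interpreting it.

I would conclude that the delivery group changes where the labelled peptide accumulates in RAW264.7 cells at 100 nM and the time examined. Palmitate favours retention at or near the plasma membrane, with some entry, whereas TAT favours intracellular accumulation. These images would not resolve which membrane leaflet holds the peptide, establish endosomal escape or show which form inhibits Pellino-1 better.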